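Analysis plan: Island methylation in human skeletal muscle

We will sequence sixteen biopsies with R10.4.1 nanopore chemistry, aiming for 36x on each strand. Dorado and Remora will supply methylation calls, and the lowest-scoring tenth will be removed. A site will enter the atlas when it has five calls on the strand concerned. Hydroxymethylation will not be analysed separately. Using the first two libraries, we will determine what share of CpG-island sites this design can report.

Confidence filtering thins coverage unevenly, taking a disproportionate toll on CpG islands, promoters and GC-rich regions. A forecast from mean depth would therefore overstate the completeness of our atlas.

We will set one threshold across the genome and record each site's total and passing calls by strand. Within each genomic context, we will count sites that meet the five-call requirement only before filtering. Sites that never meet it will be reported separately. Survivors that lose a larger fraction of calls than the genome overall will be flagged, since methylated classifications at such sites are less precise in CpG-rich promoters.

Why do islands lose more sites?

The filter causes the excess loss, but the reason for low confidence there is unknown. Most reads at a lost site might be ambiguous, or the site might start with barely enough reads. We therefore cannot assume that deeper sequencing would help.

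If few island sites are lost or flagged, we will proceed and report the loss. Otherwise, we will allocate the extra computing time for Rockfish, which retains every call.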